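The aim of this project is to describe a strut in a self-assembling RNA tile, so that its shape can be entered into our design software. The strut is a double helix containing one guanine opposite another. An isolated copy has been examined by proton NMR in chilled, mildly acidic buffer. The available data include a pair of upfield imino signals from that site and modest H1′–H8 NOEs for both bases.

Such spectra can arise when two guanines form a Hoogsteen pair and repeatedly swap syn and anti roles. Swapping broadens the otherwise intense syn NOE, and chilling in acid lets the exposed syn imino appear beside the bonded anti one. A literal reading would wrongly give two anti bases.

We will therefore assume the swapping pair and test it by installing N1-methylguanosine on one strand to fix its orientation. A C8 resonance some 4 ppm downfield of anti guanines will indicate syn. The geometry will enter the software only if methylation removes the exposed imino without appreciably disturbing the others.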